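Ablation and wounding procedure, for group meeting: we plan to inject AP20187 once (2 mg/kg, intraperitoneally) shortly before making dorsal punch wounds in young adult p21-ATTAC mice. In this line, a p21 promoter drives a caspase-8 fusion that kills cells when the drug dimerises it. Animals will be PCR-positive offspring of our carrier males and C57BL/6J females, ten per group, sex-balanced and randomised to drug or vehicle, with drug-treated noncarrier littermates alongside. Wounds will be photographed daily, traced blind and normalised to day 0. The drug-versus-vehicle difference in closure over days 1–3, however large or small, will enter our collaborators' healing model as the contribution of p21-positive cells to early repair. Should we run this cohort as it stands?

The comparison is well protected against the usual biases. Randomisation and sex balance address allocation, blind tracing addresses scoring, and normalising to day 0 accounts for initial wound size. Drug-treated noncarriers should reveal any substantial effect of AP20187 independent of the transgene. Ten animals per group may give a wide interval, but the model can carry that uncertainty.

The harder requirement is that any difference, including zero, will be read as the contribution of p21-positive cells. That holds only if those cells are largely absent from treated wounds during days 1–3. PCR establishes that a mouse inherited the construct, but does not show that wound cells express enough of the caspase fusion to die. Nothing described measures killing.

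Timing makes this a concrete risk. The drug is given while the skin is young and uninjured, whereas injury itself induces p21 over the following hours and days. Those cells must then accumulate the fusion protein while enough dimeriser remains. A single dose might catch the earliest of them, but it cannot be assumed to cover three days. The groups could thus differ in their pre-existing p21-positive cells while having much the same wound-induced population.

Could the closure data expose this? Identical curves would fit either dispensable cells or failed ablation, and a modest delay would fit either a modest role or partial removal of important cells. The noncarriers cannot distinguish these readings, so the collaborators could receive a serious underestimate with no sign that it was wrong.

The cohort should not run as it stands. First give a small set of carriers drug or vehicle on the proposed schedule, and count p21-positive cells in wound sections on days 1 and 3 by staining for endogenous p21. If depletion is weak or transient, extend dosing past wounding and recheck. Run the full cohort once a schedule gives substantial depletion across that window, and pass the measured depletion to the modellers with the closure difference.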